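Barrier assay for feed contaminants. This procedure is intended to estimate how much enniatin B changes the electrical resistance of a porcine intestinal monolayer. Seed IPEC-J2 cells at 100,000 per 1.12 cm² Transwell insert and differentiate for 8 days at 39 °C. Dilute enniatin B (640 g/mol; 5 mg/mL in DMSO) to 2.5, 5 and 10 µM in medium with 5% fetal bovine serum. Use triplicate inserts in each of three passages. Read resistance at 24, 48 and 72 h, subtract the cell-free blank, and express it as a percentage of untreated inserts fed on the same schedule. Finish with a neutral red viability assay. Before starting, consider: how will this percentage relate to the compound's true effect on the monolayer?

The reference inserts are untreated, so only the dosed inserts receive DMSO, and any solvent effect would be credited to enniatin B. Whether that matters depends on the amount. The stock is 7.8 mM, making the 10 µM dose a 780-fold dilution, or about 0.13% DMSO. The lower doses contain about 0.06% and 0.03%.

DMSO becomes a concern for epithelial resistance and viability at roughly 1% and above. The highest level here is about eightfold lower, in a range that differentiated monolayers ordinarily tolerate for 72 h. Any solvent contribution should be lost within the variation between inserts. Matching DMSO in the controls is tidy practice, but is unlikely to move the result.

The percentage should therefore be a fair estimate of the compound's true effect. Blank subtraction removes the resistance of the filter and medium, and the parallel controls account for feeding and ageing. A reading of 70% means that enniatin B lowered resistance by about 30%, with neutral red indicating whether loss of viability accompanied the fall.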